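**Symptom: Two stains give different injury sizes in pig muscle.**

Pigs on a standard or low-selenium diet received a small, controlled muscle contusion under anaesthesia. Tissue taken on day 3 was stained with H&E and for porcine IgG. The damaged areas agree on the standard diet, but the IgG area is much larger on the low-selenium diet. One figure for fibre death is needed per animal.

Split the IgG-positive fibres into two classes by appearance, and count only one as dead. Necrotic fibres have cells crowding or entering them and tend to be shrunken or irregular. Leaky fibres keep their usual size, contour and peripheral nuclei, with no infiltrate around them. IgG marks a breached membrane, which need not be fatal, so pooling the classes can inflate death in whichever group has weaker membranes.

Image well beyond the bruise and score blind, taking normal size and background from uninjured pigs on the same diet. Calculate 100 × necrotic fibres / all fibres, and report leaky, regenerating and uncertain fibres separately. Internal dystrophin or nNOS will not distinguish dead fibres from leaky ones.

Apparent recovery has only narrow support, from mice, so test it by sampling the disputed zone near day 6. Survivors should be full-sized and IgG-negative, with nuclei at the edge. Replacements should be small, with central nuclei and embryonic myosin. If you can assess neither morphology nor later tissue, report increased permeability and leave death undecided.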